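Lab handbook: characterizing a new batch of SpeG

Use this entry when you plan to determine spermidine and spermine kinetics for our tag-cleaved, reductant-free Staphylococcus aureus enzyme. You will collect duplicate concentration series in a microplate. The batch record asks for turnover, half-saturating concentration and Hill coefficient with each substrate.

Apply all five changes together: polyamine pre-incubation, detergent, lower temperature, less enzyme and more acetyl-CoA. They yield over a thousand times the apparent efficiency seen when untreated enzyme goes last into a detergent-free reaction at 37 °C. Which is responsible has not been determined.

1. Make 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. Leave out albumin, because it can be acetylated.
2. Freeze enzyme in this buffer at 100 µg/mL and −80 °C with 4 mM test polyamine. Exposure begins now, so also freeze polyamine-free controls.
3. Prepare a 40× stock in buffer with 0.4 mM polyamine to continue exposure. Use about 100 nM monomer for spermidine or 40 nM for spermine. Keep control stocks polyamine-free.
4. Dilute twentyfold into buffer with double each final polyamine concentration, reaching 1.5 mM final. Count about 10 µM carryover from treated stock, because it adds substrate. No holding time is established, so see whether a longer wait alters rates.
5. Start 50 µL with 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0, so that enzyme meets polyamine first. Incubate for five minutes at 22 °C.
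6. Add 100 µL of 6 M guanidine-HCl to stop catalysis, then 100 µL of 0.4 mM DTNB with 1 mM EDTA to detect CoA. Make both in 100 mM Tris pH 8.0. Read at 405 nm against enzyme-free blanks and thiol standards.
7. Run a time course, because low polyamine can become depleted. If it bends, first try less enzyme or time.
8. Compare Hill and Michaelis–Menten fits, since spermine becomes hyperbolic here while spermidine retains reduced cooperativity.
9. Assay the controls under otherwise identical conditions before crediting or omitting pre-incubation, because only that isolates its effect.

Enter the full-protocol constants in the batch record, together with the conditions and order of addition.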